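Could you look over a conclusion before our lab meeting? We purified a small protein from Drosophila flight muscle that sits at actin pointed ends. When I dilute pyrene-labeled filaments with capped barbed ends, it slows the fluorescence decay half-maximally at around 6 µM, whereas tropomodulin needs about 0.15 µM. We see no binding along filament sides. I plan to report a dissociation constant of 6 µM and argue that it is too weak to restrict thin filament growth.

Your claim concerns growth, but your filaments were all shrinking. A capper can block addition at roughly a hundredth of the concentration that slows loss, so excluding side binding doesn't make 6 µM its affinity.

Preincubate barbed-end-capped seeds with each protein, from low nanomolar to micromolar, then add 2 µM pyrene-labeled monomers. Fit control-normalized initial slopes against concentration c to 1 − A·c/(K + c), where A is maximal inhibition. Compare K, the apparent dissociation constant, and report both assays. Yours could beat tropomodulin, though evidence for such gaps covers only one family in vitro.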